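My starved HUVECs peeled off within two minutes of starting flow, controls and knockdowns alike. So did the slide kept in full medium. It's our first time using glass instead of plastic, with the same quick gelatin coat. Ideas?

The gelatin coat is my best bet. A quick coat that works on plastic holds poorly on glass, and losing the controls and the full medium slide argues against knockdown or starvation as the cause.

- Coat the glass with fibronectin at 10 to 20 µg/mL in PBS for an hour at 37°C, and don't let it dry. Seed about 48 hours before flow so the cells are just confluent and have laid down their own matrix.
- For a cheaper alternative, coat with 1% gelatin, crosslink with 0.5% glutaraldehyde for 15 minutes, quench with 0.1 M glycine for 30 minutes and wash thoroughly. This can add autofluorescence.
- If they still lift, look for a startup surge or bubbles, which tend to leave bare tracks. Equilibrate medium and tubing in the incubator overnight, prime before connecting, and ramp from 1 to 2 dyn/cm² to your target over 20 to 30 minutes. Recalculate shear if the channel dimensions changed.

Before using more knockdown cells, run untransfected cells on gelatin glass, fibronectin glass and your old plastic. If only gelatin glass fails, you have your answer, while losing plastic too points to the circuit. Then check that the winning coat survives starvation.

If glass stays unreliable, polymer coverslip slides image nearly as well.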